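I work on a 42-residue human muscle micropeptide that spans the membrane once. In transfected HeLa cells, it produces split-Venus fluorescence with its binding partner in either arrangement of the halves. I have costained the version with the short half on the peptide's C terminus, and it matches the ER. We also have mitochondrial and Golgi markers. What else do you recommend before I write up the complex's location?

Complementation shows where tagged proteins meet, and either Venus fragment can reroute a peptide this small while still fluorescing. Your other arrangement could therefore reveal another organelle.

First, image both arrangements against all three markers, with negative and single-color controls, and compare them side by side. Then tag the peptide's N terminus and titrate plasmid upward from the lowest detectable dose, since position and abundance also affect targeting. Report each pattern. My evidence is limited and comes from plants, so check your conclusion by immunostaining untagged peptide.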